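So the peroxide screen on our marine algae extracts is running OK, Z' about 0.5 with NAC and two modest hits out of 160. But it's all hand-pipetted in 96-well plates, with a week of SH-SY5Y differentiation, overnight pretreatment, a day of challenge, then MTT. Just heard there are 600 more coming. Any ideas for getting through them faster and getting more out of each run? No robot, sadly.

I'd screen all 600 in undifferentiated cells with an add-and-read viability assay, and save differentiation for confirming hits. That removes a week and most of the pipetting.

1. Pilot the shortcut. Run NAC, your two hits and about 20 inactive extracts, retitrating peroxide to 40 to 50% survival, since sensitivity will change. If the hits disappear, differentiate in flasks and replate instead.

2. If you challenge in low-serum DMEM, pilot a second medium too. DMEM can hide protection even when NAC works, though whether it does for algal extracts is uncertain. A day before treatment, switch half the wells to serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27. Peroxide can hit harder there, so titrate to matched injury, and include 5 µM carnosic acid as a medium-sensitive control. If extra hits repeat, screen and confirm in Neurobasal, and retest the first 160.

3. Make master plates. With 80 extracts and 16 control wells (vehicle, peroxide, NAC and blanks), the whole set fits on 16 plates in duplicate, or two manageable runs. Use your current concentration, or about 25 µg/mL, with DMSO at 0.25% or less. If edges drift, use the inner 60 wells.

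4. Replace MTT with resazurin. Add to about 44 µM and read fluorescence after 2 to 4 hours, with no aspiration or solubilizing. Algal pigments and polyphenols can interfere, so check hits without cells. An ATP luminescence assay costs more but is faster and avoids dye reduction artifacts.

5. Get an electronic repeating multichannel, or borrow a manual 96-channel pipettor. Moving to 384 wells by hand probably isn't worth it with Z' at 0.5.

6. Get more from each run. Follow resazurin with Hoechst nuclear counts if you have an imager. If you can afford more plates, add a fivefold lower dose, which can reveal protection masked by toxicity.

7. Confirm the top 3 to 5%. Normalize within each plate, then run six-point curves in differentiated cells, with and without peroxide. Include a washout before challenge to separate cellular protection from scavenging in the medium.

Before starting, freeze one large batch of cells and reserve one serum or B27 lot. Challenge with freshly diluted peroxide in one fixed medium (pyruvate-free if DMEM), and include your two hits in every run to track drift. I'd avoid pooling extracts, since one toxic neighbor could easily hide a modest hit.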